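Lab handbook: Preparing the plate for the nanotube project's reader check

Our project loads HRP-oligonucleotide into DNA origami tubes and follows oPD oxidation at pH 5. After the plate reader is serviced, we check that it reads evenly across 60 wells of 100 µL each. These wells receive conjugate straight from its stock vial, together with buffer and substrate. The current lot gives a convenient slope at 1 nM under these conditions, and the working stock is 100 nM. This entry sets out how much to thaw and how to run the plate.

Use ordinary dilution arithmetic for this plate.

1. Confirm what the wells contain, because that decides whether the known concentration carries over. When HRP is housed in origami and dosed by DNA absorbance, empty structures are counted and the enzyme's speed may change. Open tubes can then be around five times less active than free conjugate with oPD at pH 5, and worse with TMB, while well-loaded closed cages can approach tenfold higher turnover with ABTS at pH 7.5. Findings vary between labs for untested reasons, so such samples need their own rate comparison with free conjugate in the intended buffer and substrate. This plate contains no origami. It uses the very conjugate for which 1 nM was established, so no correction or origami pilot is needed.

2. Work out the amount as nM × µL per well × wells / 1000. Here, 1 × 100 × 60 / 1000 gives 6 pmol. Prepare 7 pmol so that the reservoir does not run dry.

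3. Add 70 µL of working stock to 3,430 µL of assay buffer. This makes 3.5 mL at 2 nM, which allows for the twofold dilution when substrate is added.

4. Dispense 50 µL into each of the 60 wells. Put 50 µL of buffer into a few spare wells, because oPD slowly colours without enzyme and that background must be subtracted.

5. Start each well with 50 µL of fresh, double-strength oPD and peroxide in the same buffer. Keep the usual temperature and protect the substrate from light, so that the familiar rate still applies.

6. Read immediately and compare blank-corrected initial slopes across the plate. Slopes are less sensitive than single readings to small differences in starting time.

7. Check that the average is in the usual range for this lot. If it is, record the variation between wells in the instrument log.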